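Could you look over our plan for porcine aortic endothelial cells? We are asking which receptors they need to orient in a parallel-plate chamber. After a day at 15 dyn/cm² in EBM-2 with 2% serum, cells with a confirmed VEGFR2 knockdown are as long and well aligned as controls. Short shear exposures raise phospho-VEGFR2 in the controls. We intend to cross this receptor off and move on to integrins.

The detail that stands out is the EBM-2 in your reservoir. HUVECs in that base with 2% serum align and elongate despite VEGFR2 knockdown, yet they need the receptor in M199, whether or not growth supplements are present. Your phosphorylation signal settles nothing about necessity, because activation also occurs where the receptor is dispensable. The evidence is narrow even for HUVECs and does not cover pig aortic cells, so check directly.

First, confirm that your monolayers tolerate M199 with 2% serum. Then divide each animal's control and knockdown cells between that and your current medium, switching four hours before the usual run. Add Tie-2 knockdown, which disrupts HUVEC responses in both media, though it needs validating in yours.

For each chamber, measure over 500 VE-cadherin outlines from five or more fields. Record the ratio of long to short axis and the parallel and perpendicular fractions. Test whether the knockdown effect changes with medium, accounting for animal. A defect confined to M199 means a conditional requirement. If both media exclude a meaningful defect, move on to integrins.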